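A gait researcher would naturally assume that signals recorded together can be analysed over one time window. Yet differences between similar strides level off early for vertical force and late for forward pressure position, possibly because walkers drift along the treadmill. One window overshoots the first rise and truncates the second.

Enzyme hunters likewise screen new RNA polymerases in the mildly alkaline buffer developed for the standard T7 enzyme. Some candidates peak sharply in mild acid, so they look weak and may be discarded. In both fields, an identical setting treats its subjects unequally.

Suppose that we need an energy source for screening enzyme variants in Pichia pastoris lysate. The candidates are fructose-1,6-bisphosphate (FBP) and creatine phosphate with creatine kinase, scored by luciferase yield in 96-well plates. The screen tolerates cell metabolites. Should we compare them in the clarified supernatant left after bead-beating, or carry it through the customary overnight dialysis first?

Dialysis is our inherited window or buffer, and FBP is the candidate that it probably suits badly. Creatine phosphate and its kinase are self-contained, whereas FBP needs native glycolysis, which probably depends on small molecules that dialysis removes. Testing only dialysed lysate could therefore underrate FBP.

Start with the supernatant. On limited evidence, the ranking can reverse there, with FBP giving about twice the yield. Unlike pH, this setting cannot simply be dialled back, because the missing components are unidentified.

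1. Clarify at 1,500 g for five minutes, then 8,000 g for ten. Dialyse only a comparison portion.
2. Test both sources in both portions at 20 mM, with 35% lysate and no-template controls.
3. Do not count on NAD and phosphate to repair dialysed lysate. Omit NAD from crude lysate unless it helps, since it can reduce yield.
4. Tune each source separately, and adopt crude lysate with FBP if it matches or beats the best creatine phosphate combination in independent batches.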